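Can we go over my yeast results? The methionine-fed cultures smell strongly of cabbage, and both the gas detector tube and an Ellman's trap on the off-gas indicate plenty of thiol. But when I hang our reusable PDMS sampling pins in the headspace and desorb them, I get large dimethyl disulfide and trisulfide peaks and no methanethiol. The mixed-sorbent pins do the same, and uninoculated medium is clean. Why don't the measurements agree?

Your cultures very likely are making methanethiol, but the pins can miss it even with mixed sorbents, particularly if they're steel-cored. It may be oxidizing on the pins or during hot desorption, giving dimethyl disulfide and, especially with hydrogen sulfide present, trisulfide. PDMS also barely retains methanethiol, while carbon sorbents and metal can promote oxidation. The detector tube and Ellman's catch thiol immediately, though hydrogen sulfide can interfere with both.

To check, sample a fresh standard of methanethiol alone by pin and by gastight syringe. A higher disulfide yield from the pin, with each method calibrated for disulfide, confirms the artifact.

For the cultures, inject about 0.5 mL of headspace through a deactivated liner, starting at 35 °C with no solvent delay, and monitor m/z 47 and 48. For trace levels, hang an SPME film and one glass-jacketed PDMS stir bar over unstirred, cell-free medium for 150 minutes at 40 °C, then desorb them together. Results vary between labs, so check with a 10 µg/kg spike. Failing that, trap the thiol with N-ethylmaleimide near neutral pH and measure the adduct. Some disulfide and trisulfide may be real, but the pins can't tell you how much.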